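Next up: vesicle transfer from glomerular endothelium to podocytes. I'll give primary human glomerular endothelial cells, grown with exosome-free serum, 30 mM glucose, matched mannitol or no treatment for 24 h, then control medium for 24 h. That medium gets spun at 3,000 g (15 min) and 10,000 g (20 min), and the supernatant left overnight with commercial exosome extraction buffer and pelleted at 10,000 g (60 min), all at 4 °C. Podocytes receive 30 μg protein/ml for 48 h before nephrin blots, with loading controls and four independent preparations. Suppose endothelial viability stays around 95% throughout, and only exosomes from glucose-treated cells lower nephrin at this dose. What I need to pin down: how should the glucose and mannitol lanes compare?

If I'm an endothelial cell here, I spend a day in high glucose and then a day releasing vesicles into normal medium. Have I recovered before anyone collects them? Free glucose leaves me quickly, but altered transcripts and vesicle cargo turn over across hours to days, and everything I release early stays in the collection. The switch also keeps glucose and mannitol themselves away from the podocytes.

Could I be contributing wreckage instead? The extraction buffer is unselective and could bring down organelle fragments. However, about 95% of my neighbours stay alive in every group, the medium change removes earlier debris, and the 3,000 g and 10,000 g spins remove most large fragments before precipitation. The small remainder would have to be both potent and specific to glucose to create the difference, which is unlikely at matched viability.

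As a vesicle, I tolerate a cold night well, and I then have 48 h with the podocytes, long enough for nephrin protein to fall.

I therefore expect a weaker nephrin band in the glucose lane than in the mannitol lane after normalising to the loading control, with mannitol resembling the untreated-cell preparation. That points to an effect of glucose beyond its osmolarity.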